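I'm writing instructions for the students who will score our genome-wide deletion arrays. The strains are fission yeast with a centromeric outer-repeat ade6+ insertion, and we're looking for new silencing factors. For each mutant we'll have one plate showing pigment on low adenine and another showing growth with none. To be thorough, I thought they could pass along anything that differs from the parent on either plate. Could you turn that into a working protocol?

Have them record both plates, but let growth decide what gets passed along. Accepting either change brings in all the pink strains, a class much poorer in known silencing genes than the intermediate growers. For strong defects, the plates perform about equally.

The students should pin four colonies per mutant and grade each readout from 1, strongly derepressed, to 4, like the parent. Include the parent, clr4Δ and a mild mutant such as sir2Δ, which must be distinguishable from the parent.

Start with every strain in growth classes 1 and 2. Then tabulate known silencing genes divided by strains for each readout and class. Go down the classes until known genes cease to appear, and see that some mild ones are captured.

Colour-only strains might include real, weak mutants, so save their scores. Provided your table doesn't favour colour, send the growth list for RT-qPCR of native centromeric transcripts, expecting about half the unannotated candidates to hold up. Check deletions by PCR and remake new hits before further work.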